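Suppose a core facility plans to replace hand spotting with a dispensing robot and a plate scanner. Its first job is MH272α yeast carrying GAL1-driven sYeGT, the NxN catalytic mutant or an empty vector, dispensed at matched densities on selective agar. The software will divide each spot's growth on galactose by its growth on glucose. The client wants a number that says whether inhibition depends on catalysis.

Normalize each construct to the vector on the same plate, and compare wild type with mutant separately on each sugar.

To see why, write the signal from an unsaturated spot as roughly S = N × P × f. Here N is the number of cells deposited, P is the growth that plate supports, and f is relative growth with the construct, equal to 1 for the vector.

The software's ratio cancels N but leaves f(galactose)/f(glucose), multiplied by a plate constant. This measures induced inhibition only if f(glucose) is 1. For sYeGT in this strain, wild type is already inhibited on glucose, while NxN grows. On galactose, f is near zero for both. Both ratios therefore approach zero, and the difference in the denominators is lost.

Matching densities already equalizes N, and sharing a plate equalizes P. At a given dilution, then, f = S(construct)/S(vector).

Calculate this on glucose, and compare protein levels after brief induction. If wild type has the lower f and a comparably expressed mutant grows, report catalysis-dependent inhibition on glucose.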